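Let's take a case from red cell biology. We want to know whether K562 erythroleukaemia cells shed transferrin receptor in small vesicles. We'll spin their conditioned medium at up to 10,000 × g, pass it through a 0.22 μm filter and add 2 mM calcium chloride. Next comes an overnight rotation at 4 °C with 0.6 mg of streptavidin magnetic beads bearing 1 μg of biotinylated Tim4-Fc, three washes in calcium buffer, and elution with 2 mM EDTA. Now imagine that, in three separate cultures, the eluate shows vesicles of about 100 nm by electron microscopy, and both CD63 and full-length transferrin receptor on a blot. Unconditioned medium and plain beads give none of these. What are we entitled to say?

We can say that K562 cells release full-length transferrin receptor in association with small vesicles that expose phosphatidylserine. The spin and filter remove cells and large debris. Tim4 binds phosphatidylserine in the presence of calcium, so capture followed by release with EDTA selects for membranes bearing that lipid. Electron microscopy shows vesicles of the expected size, and CD63 supports their identity. Because the receptor is full length, it retains its membrane anchor and cannot be the cleaved, soluble ectodomain. The blank controls exclude the medium itself and nonspecific sticking to beads, and three cultures show that the finding is reproducible.

We might wonder whether secreted MFG-E8 could coat the phosphatidylserine and compete with Tim4. That would reduce capture, which would matter if we had an empty eluate to explain. It could not create vesicles or receptor bands, and we have recovered both, so enough phosphatidylserine was evidently accessible. Our conclusion stands that these cells shed transferrin receptor in vesicles of about 100 nm.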